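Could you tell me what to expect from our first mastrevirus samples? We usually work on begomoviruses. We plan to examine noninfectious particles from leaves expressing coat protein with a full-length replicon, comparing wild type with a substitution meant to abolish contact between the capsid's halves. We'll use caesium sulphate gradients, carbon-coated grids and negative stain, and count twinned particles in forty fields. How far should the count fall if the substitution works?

That depends on what else can look twinned, because your count rests on shape alone. A rule that recognises only a form accepts whatever happens to produce it. In images of porous gels, for instance, software takes any edge of matrix for a pore wall, so droplets trapped inside a pore become walls and the pore reads too small.

Your error would run towards too many capsids. With full-length DNA, geminivirus coat proteins also make doubles, pairs of distinct isometric shells. A mutant with no working geminate interface can make them abundantly and still band like wild type. Your count might hardly fall, leading you to dismiss an essential contact. The mutant evidence is thin and comes from one virus, so for your protein this is a suspicion to test.

Photograph the pairs closely enough to see where the lobes meet. Count only those with a straight line across the whole width as geminate, and record rounded pairs, singles and uncertain cases separately, with sample names hidden. Don't rely on half-length DNA as a cross-check, since mastrevirus protein may give no recoverable particles with it. If the substitution works, straight junctions should be missing from the mutant and present in wild type, however many pairs remain.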